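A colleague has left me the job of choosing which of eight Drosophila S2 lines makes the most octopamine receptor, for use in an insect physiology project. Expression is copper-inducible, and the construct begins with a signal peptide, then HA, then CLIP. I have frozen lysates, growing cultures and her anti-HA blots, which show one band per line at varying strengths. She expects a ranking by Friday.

These bands arise from a mixed population: new receptor enters the endoplasmic reticulum, some becomes N-glycosylated and matures, and the antibody reports whichever forms it recognizes. With these tags, anti-HA can overlook the mature majority even in denatured samples. I might therefore pick the line that processes receptor worst.

That behavior is documented only qualitatively, for one construct and one HA reagent in human cells. Insect glycans differ, so I need to check directly.

I will blot identical lysates with anti-HA and with an anti-SNAP serum that binds CLIP, heating samples at 60–65 °C. I will add parental S2 cells and a culture kept in tunicamycin throughout induction, starting at about 6 µM. On the SNAP/CLIP blot, the receptor-specific band that tunicamycin replaces with a faster one is mature.

My ranking will use that blot's background-subtracted (mature + immature) / loading signal, with mature / (mature + immature) listed beside it. Her HA ranking stands only if the two antibodies show the same bands. Impermeant CLIP labeling will give me a separate check on surface receptor.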